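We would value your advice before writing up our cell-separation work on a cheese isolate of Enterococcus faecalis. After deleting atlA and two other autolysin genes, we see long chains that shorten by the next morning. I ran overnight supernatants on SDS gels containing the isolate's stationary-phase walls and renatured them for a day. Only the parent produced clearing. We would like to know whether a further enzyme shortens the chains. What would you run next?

Repeat the gels using a Δ*ponA* Δ*pbpF* Δ*pbpZ* derivative of your isolate as the substrate. Without class A penicillin-binding proteins, its walls have fewer cross-links, so cuts that leave ordinary walls standing may produce a band. An unrelated strain is a fallback that could reduce sensitivity.

Take substrate cells at roughly OD600 0.3, even though your activity appears overnight. Wash, autoclave and divide them, stripping one portion with trichloroacetic acid and washing again. Polymer removal stops certain hydrolases and stimulates others, so give each portion its own gel at 0.2% weight/volume. Make matching parental gels, because the precedent is a single muramidase and the mechanism is unproven.

Load extracts and 20 µL supernatant samples from the parent and autolysin mutant. Extend renaturation to 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, containing 0.1% Triton. Stain using 1% methylene blue in 0.01% potassium hydroxide.

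If a band emerges, identify candidates from an ordinary gel by mass spectrometry, delete and complement each, and test purified enzyme on native and stripped walls. Another blank would not establish absence.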